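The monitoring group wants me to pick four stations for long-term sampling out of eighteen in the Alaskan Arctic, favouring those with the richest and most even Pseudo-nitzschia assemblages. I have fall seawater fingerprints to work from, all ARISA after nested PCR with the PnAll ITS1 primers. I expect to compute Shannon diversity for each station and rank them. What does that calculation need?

Shannon diversity needs a species list and proportions, and raw peaks can mislead me on both. In these Alaskan profiles, a common 190 bp peak is Fragilariopsis oceanica. A station with one Pseudo-nitzschia species and an equally large 190 bp peak would look like a perfectly even pair, when its diversity within the genus is zero. I could commit years of sampling to the wrong place.

So classification comes first. I'll calibrate against sequenced products, keep 1 bp resolution and sequence the common peaks. My confirmed sizes are 142, 147, 150, 151, 168, 178 and 180 bp, with 150 and 151 merged as P. seriata.

I'll first try p = species area / total confirmed area, and H = −Σ p ln p. Then I'll recompute with all peaks. If the values and ranking barely shift, the choice doesn't affect my recommendation.

Unassigned peaks could include real Pseudo-nitzschia, so I'll list their share of total signal beside each score, with F. oceanica in another column. The group will get a shortlist ranked on confirmed species and labelled accordingly.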